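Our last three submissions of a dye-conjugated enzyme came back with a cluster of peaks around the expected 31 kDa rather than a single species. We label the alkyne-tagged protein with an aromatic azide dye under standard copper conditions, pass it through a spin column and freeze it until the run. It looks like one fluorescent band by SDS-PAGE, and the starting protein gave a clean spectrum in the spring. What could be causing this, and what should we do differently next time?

My best bet is oxidation during the copper reaction, possibly continuing afterward because a spin column leaves protein-bound copper behind. These small changes would all run as one gel band. Ask for the deconvoluted peak list, because the spacings are the quickest way to identify the cause.

Steps of 16 Da indicate oxidation. Use 0.1 to 0.25 mM copper premixed with five equivalents of THPTA, add fresh ascorbate last to 2.5 mM, and react for 30 to 60 minutes in a capped tube with little headspace. Include 1 mM aminoguanidine to trap ascorbate breakdown products, which otherwise add assorted masses to Lys and Arg.

Steps of about 62 Da indicate bound copper, while 22 and 38 are sodium and potassium. Quench with 5 mM EDTA, exchange twice into ammonium acetate or request online LC desalting, and submit the same day if possible. Otherwise, flash-freeze after cleanup and store at minus 80.

An extra addition of the dye's mass minus 28 suggests that the aryl azide has reacted directly with the protein, through light exposure or at a reactive cysteine. The cysteine route needs no copper and can also give a sulfur-loss peak at minus 32 Da, so consider it if your enzyme has such a thiol and the dye was near millimolar. A peak 26 Da below that of free dye points to reduction of the azide. Use 2 to 5 equivalents of dye, work in dim light and remove DTT or TCEP first. Cap free cysteines with iodoacetamide if activity allows, or switch to an alkyl azide version. A peak one whole dye mass below the product simply means incomplete labeling.

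The starting protein may also have aged since spring, so next time submit four small samples: today's untreated stock, protein with the copper mix but no dye, protein with dye alone, and the full reaction. Whichever first shows the cluster identifies the source, and a heterogeneous stock calls for a fresh prep.

If copper damage persists, a picolyl azide dye lets you drop to around 50 micromolar copper. Beyond that, I'd move to an azide-tagged protein and a DBCO dye.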